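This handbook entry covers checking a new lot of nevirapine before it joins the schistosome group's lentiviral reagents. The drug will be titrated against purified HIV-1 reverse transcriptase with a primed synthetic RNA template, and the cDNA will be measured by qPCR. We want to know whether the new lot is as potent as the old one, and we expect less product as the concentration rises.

Nevirapine fails to lower the provirus PCR signal in intact schistosome larvae. This reaction contains neither worms nor vector particles, and the drug has direct access to the enzyme, so the ordinary inhibition assay applies.

1. Prepare matching serial dilutions of both lots, keeping the solvent concentration constant so that it cannot distort the curves.

2. Include solvent-only reactions to define full activity, and reactions without reverse transcriptase to define background.

3. Preincubate enzyme with drug, start synthesis, and stop while product is still accumulating linearly, because a plateau can hide inhibition.

4. Convert the qPCR readings to copies with a standard curve and subtract background. Divide by the corrected solvent-only value to obtain the fraction of activity remaining.

5. Fit each curve and compare the concentrations giving half-maximal inhibition. Run replicates so that you can tell a weak lot from pipetting variation.

Read falling cDNA as inhibition, and accept the new lot if it matches the old one within the assay's usual variation.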